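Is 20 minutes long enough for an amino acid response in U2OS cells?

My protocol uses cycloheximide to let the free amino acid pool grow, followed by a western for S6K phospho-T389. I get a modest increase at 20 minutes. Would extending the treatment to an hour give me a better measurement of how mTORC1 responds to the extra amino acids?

Going longer makes interpretation harder. Cycloheximide also lets NPRL2, part of the mTORC1-inhibiting GATOR1 complex, decay without replacement. Expect tagged, overexpressed NPRL2 to halve about every 15 minutes, so even your current signal may partly reflect lost inhibition. Whether the native protein disappears that quickly is unsettled.

Drop the drug. After 50 minutes without amino acids, add them back at normal concentrations for 10 minutes, then compare phospho-T389/total S6K against starved controls. If you must block translation, monitor NPRL2 and check that amino acids and phosphorylation rise before it falls.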